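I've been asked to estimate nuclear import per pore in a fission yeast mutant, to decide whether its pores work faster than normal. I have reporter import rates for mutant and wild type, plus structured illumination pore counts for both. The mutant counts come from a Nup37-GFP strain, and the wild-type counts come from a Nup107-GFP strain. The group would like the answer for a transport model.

Pore count is my denominator, so any marker offset would masquerade as altered transport. These nucleoporins share a subcomplex, but even equal brightness wouldn't make their counts interchangeable. I can't simply divide yet.

I need a Nup37-GFP wild type, with its baseline measured over independent replicates beside the Nup107-GFP strain. I'll reimage the mutant in those sessions, match cell cycle stages, and divide its counts by each session's Nup37-GFP control mean. Relative import per pore is then the mutant-to-control ratio of total import per nucleus divided by that count ratio.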